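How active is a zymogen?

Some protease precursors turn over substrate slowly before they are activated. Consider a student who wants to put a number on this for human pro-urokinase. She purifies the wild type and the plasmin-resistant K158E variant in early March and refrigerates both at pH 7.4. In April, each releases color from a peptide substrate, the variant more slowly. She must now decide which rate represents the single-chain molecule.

Most people would take the variant's rate, assuming that it cannot be activated. Yet urokinase itself appears to cut after residue 158 even when it is glutamate, and weeks at 4 °C can yield enough two-chain enzyme to pass for intrinsic activity. Neither rate is reliable.

She should purify again and immediately store both proteins in phosphate-buffered saline containing 10 mM benzamidine. Just before every session, she should remove this reversible inhibitor from one aliquot by size exclusion, then assay without delay. The evidence is modest and lasting protection is untested, so she should check that later rates match those of fresh protein.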